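A cell biologist would naturally assume that a protein is dispensable if depleting it barely slows transport. Yet losing the export protein SEC23A, which hardly troubles cells carrying little cargo, clearly slows heavily loaded ones, probably because a related protein can cover only modest traffic. A finding of "no effect" may hold only while the system has little else to cope with.

Worked case.

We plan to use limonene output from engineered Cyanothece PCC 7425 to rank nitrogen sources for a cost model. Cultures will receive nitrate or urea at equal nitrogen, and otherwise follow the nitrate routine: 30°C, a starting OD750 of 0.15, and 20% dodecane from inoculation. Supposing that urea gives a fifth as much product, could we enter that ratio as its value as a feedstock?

The design treats the overlay as neutral on the strength of one favourable medium. Dodecane corresponds to the depletion, nitrate to light cargo and urea to heavy cargo. Only the pattern is shared, since nobody knows why urea cultures are sensitive. The ratio would charge urea for avoidable solvent damage, and so undervalue it.

In this strain, an overlay that is nearly harmless on nitrate inhibits dilute urea cultures, losing more product than early capture saves. Tolerance must therefore be retested in each new medium. Run immediate, 72-hour and no overlay in triplicate on both sources, dividing overlaid growth by the matching overlay-free growth. Urea will still yield only up to about half as much as nitrate, but calculate its cost from cultures given about 72 hours before the dodecane goes on.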